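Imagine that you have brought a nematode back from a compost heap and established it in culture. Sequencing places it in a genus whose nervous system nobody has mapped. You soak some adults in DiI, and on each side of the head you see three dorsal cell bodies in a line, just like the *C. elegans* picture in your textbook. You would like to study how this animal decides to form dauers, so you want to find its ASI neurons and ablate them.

A dye reports which cells take it up, and that property can change between homologous neurons while the overall picture stays the same. If one end of a row loses uptake and a neighbor at the other end gains it, you still count three.

*Pristionchus pacificus* illustrates this. Its trio looks like the ASK, ADL, ASI of *C. elegans*, yet is most likely ADF, ASK, ADL. Its front cell carries two cilia on a bulbous base. Aim at the back cell expecting ASI, and you kill ADL.

For your compost worm, then, neither map can be assumed. Begin by tracing each filled axon. Look for one that avoids the amphid commissure, reaches the nerve ring from the side and splits dorsally and ventrally. That is your ADL candidate. Place its neighbors relative to it, including unstained cells. Next, map DiO separately and compare any markers validated in your species. Only then predict endings or choose targets. Your ASI may not fill at all, and even a sound anatomical name leaves its function to be tested.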